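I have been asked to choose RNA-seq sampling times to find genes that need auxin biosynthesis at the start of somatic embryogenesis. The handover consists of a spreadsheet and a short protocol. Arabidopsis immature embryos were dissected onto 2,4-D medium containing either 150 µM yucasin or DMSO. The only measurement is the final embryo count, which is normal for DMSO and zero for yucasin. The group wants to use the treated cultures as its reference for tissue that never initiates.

Before I pick times, I need to know whether that reference was alive. These explants met yucasin immediately after dissection, which can kill them all. If that happened, I would be sequencing dying tissue and calling the differences initiation genes. The normal DMSO count cannot settle it, so I am marking the zero as inconclusive.

I will repeat the culture with one day on induction medium without yucasin, then move both groups to inhibitor or matched 0.1% DMSO. That still starts treatment about five days before new embryo identity is detectable. I will try 50, 100 and 150 µM and log growth and bleaching separately from yield. Because the evidence for lethality comes from just one lab, I will include a directly exposed plate too.

Once I have living tissue with reduced yield, I can set sampling times by imaging a WOX2 reporter over days 5–9. At 150 µM, I should expect signal to appear and then fade. That would point toward failed maintenance, so our label of "never initiates" may have to go.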